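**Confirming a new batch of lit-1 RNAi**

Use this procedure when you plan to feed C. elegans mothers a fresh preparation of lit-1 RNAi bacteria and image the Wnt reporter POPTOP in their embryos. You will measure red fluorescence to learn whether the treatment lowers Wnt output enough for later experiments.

1. Expect partial dimming. Losing the activator LIT-1 can brighten POPTOP in the L4 somatic gonad, where genes must also be judged by POP-1 localization and cell fate. In embryos, however, maternal depletion moves the signal in the usual direction.
2. Image empty-vector embryos of the same stage alongside. Results differ between labs, and this routine control checks the direction in yours.
3. Subtract background and divide by the control mean, so that sessions are comparable.
4. Read a ratio clearly below 1 as reduced Wnt output, and accept the batch.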